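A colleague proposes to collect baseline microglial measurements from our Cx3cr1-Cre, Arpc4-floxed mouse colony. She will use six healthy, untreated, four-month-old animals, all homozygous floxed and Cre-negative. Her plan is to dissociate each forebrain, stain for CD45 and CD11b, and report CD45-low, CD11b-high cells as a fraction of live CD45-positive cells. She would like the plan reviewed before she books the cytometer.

The colony name deserves a moment's thought. When constitutive Cx3cr1-Cre removes Arpc4 during development, microglia lose the Arp2/3 complex that builds branched actin. In the resulting adults they are reactive while still CD45-low, and they separate into one population with high CD11b and another with very little. A conventional gate leaves out the latter.

Her animals, however, carry no Cre. A floxed allele has recombination sites around part of the gene, but it continues to work until Cre cuts that part out. These mice therefore retain Arpc4, and healthy Cre-negative adults from this colony lack the CD11b-low population. The conventional gate suits them, and she can run the experiment in the ordinary way.

1. Perfuse each animal with cold buffer to reduce the contribution of circulating blood cells, and dissect the same forebrain region each time.
2. Dissociate all samples by the same procedure, filter them and remove myelin. Consistent handling matters because differences in recovery can shift the reported fraction.
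3. Block Fc receptors to limit nonspecific antibody binding, and stain with a viability dye and antibodies against CD45 and CD11b. Prepare the usual unstained and single-color tubes for instrument setup.
4. Acquire every sample with the same settings. Exclude debris, doublets and dead cells, and select the CD45-positive events.
5. Draw the microglial gate around the CD45-low, CD11b-high cluster, leaving the brighter CD45 cells outside it.
6. Divide the number of events in that gate by the number of live, single CD45-positive events. Report one value per mouse, followed by the group mean and spread.

The concern in this colony depends on a deletion that her mice have not undergone, so she needs no additional pilot or tissue staining. The plan is approved as written, and she should book the instrument.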